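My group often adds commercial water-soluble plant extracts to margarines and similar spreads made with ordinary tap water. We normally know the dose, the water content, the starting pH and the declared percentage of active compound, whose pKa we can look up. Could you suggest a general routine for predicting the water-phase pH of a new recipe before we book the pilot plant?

Base each prediction on the ingredient as sold. An extract with a low active content is often a blend and may carry stabilising acid. With green tea, the catechins suggest pH 6 to 7, yet about 8 g/L of a commercial powder can bring weakly buffered water close to 4. Support for that figure is limited to one product, and purified extracts, very alkaline water or milk solids may lessen the fall.

1. Read the specification for acidulants, carriers and solution pH.

2. Divide the dose in g/kg by the water fraction to obtain approximate g/L.

3. Measure your lot at that concentration in process water. Give this reading priority over any pKa calculation.

4. Repeat in distilled water and, if the solution is below pH 4.5, titrate to 4.5. Expect a water phase below 4.5 only when the base required exceeds your water's alkalinity, both in milliequivalents per litre.

5. Separate the finished spread at 80 °C and check its water at room temperature against an extract-free sample.

Whenever you rank antioxidants, include a control acidified to the same pH.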